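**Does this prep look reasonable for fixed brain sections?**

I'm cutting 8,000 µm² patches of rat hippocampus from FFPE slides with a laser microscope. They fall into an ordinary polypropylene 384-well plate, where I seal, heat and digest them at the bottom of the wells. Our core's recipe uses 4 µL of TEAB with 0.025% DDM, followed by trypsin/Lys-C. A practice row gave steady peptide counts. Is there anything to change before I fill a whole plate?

**Best answer:** You can use that recipe as written.

There is a similar-looking preparation for which I would remove the DDM, namely digestion in drops suspended from a Teflon chip. With so little sticky surface available, detergent seems to offer no protection worth having, and it can lower protein counts. Reports on that are mixed, so anyone using such a chip should try matched samples both ways.

What decides your case is that the liquid sits at the bottom of ordinary plastic wells. Four microlitres meet a lot of polypropylene relative to the trace of protein present. DDM limits the resulting adsorption, and advice developed for Teflon gives you no reason to abandon it.

For the full plate, work in this order.

1. Draw up a randomised layout, reserving some wells for reagents alone and others for tissue-free slide membrane. Blanks can produce hundreds of protein identifications on a sensitive instrument.
2. Collect the patches, centrifuge the plate, and inspect the wells for missing pieces.
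3. Dispense 4 µL of your TEAB with 0.025% DDM from one master mix.
4. Seal firmly and run the core's heating programme with the cycler lid heated.
5. Let the plate cool, centrifuge again, and look for volume loss, especially around the edges.
6. Add the core's normal dose of trypsin/Lys-C, reseal, and incubate at 37 °C for as long as you did in practice.
7. Acidify the digests, clean them up on C18, and acquire the data with periodic quality-control injections.
8. Leave fixed carbamidomethylation out of the search unless your recipe includes the corresponding alkylation step.
9. Confirm that peptide counts, replicate scatter and missed cleavages resemble your practice row.

If an occasional well comes out nearly empty, look first for a lost patch or a leaking seal.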